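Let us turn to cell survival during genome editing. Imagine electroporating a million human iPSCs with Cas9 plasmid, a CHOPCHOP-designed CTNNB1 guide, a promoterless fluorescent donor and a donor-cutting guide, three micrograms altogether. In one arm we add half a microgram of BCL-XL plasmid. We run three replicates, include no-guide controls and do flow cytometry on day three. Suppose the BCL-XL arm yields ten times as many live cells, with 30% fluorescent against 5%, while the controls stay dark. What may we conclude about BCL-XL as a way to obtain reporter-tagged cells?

We notice first that BCL-XL rescues cells that would otherwise have died from electroporation and DNA breaks, probably including those that took up the most plasmid. Such cells make more Cas9 and guide, so we might wonder whether cutting at similar sequences elsewhere in the genome is inflating our result.

For that to happen, unintended cuts would have to produce fluorescence. Our donor has no promoter, so it would generally need to land in an expressed gene, in the right orientation and reading frame. Few off-target sites meet those conditions, and a guide chosen with CHOPCHOP should have few close matches to begin with. CTNNB1, by contrast, is a perfect match and is well expressed in iPSCs. Stray insertions are thus a very unlikely source of signal in 30% of cells, and the dark controls show that the donor does not glow without cutting. We have also added no drug selection to enrich further for the highest plasmid loads. An occasional mutation elsewhere would not alter the count of tagged cells, and is a matter for the usual checks on any clone we keep.

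We may conclude that BCL-XL substantially improves the recovery of reporter-tagged cells under these conditions. Ten times as many live cells, with a sixfold higher fluorescent fraction, gives us about sixty times as many fluorescent cells on day three from the same starting million.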